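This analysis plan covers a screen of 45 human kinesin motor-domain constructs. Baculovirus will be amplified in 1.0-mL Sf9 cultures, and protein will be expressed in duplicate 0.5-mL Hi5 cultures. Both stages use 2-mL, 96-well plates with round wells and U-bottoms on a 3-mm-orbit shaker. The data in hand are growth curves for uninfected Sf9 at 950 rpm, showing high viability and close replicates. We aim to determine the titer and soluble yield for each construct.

Shaking will be raised to 1,200 rpm from transfection onward, including amplification. The existing curves cannot justify 950 rpm, because Hi5 and infection-swollen Sf9 are larger than healthy Sf9 and can sediment where those cells stay suspended. Low yield would then be wrongly attributed to the construct.

Before screening, suspension will be verified in Hi5 at 0.5 mL and in visibly enlarged, infected Sf9 at 1.0 mL. This check is needed because the setting derives from one laboratory's optimization, and the cost of slower shaking has not been quantified. Immediately after stopping, we will record any deposit and sample the upper liquid, then resuspend and sample again. An after-to-before count ratio exceeding one by more than counting error will indicate settling. Viability must also be preserved and seals must remain dry.

Incubations will last at most four days, under breathable seals at 27 °C and about 70% humidity.

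Titer and mean soluble yield will be reported per construct, with a reference construct run in both plates and flasks. Discordant duplicates will be investigated for settling first. Stocks that remain weak despite good suspension will be amplified again.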